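*Candida albicans* tps1Δ cells, which lack the first enzyme of trehalose synthesis, lose viability during routine dilution in phosphate-buffered saline (PBS). When grown in rich lactate medium, they give fewer colonies after 20 minutes in PBS than after the same time in fresh medium. A standard stress-survival assay therefore counts losses from handling along with those from the stress.

Hypoosmotic shock is a possible explanation, but so are nutrient withdrawal and the ions in PBS. Choose a diluent by measured recovery, which works whatever the cause.

Do not count on normalizing to unstressed cells to remove the loss. If d is the fraction surviving dilution:

Measured survival = true survival × d(stressed) / d(unstressed).

The loss cancels only when the two fractions match, and whether they do is not established. A mismatch biases survival even when replicates agree, and it distorts apparent protection if it changes with pretreatment.

Test the diluent first. Hold mutant and wild type for 20 minutes in your diluent and in fresh growth medium, then plate and compare counts. Include your pretreated and stressed groups. Cells can divide in medium during the hold, so judge the mutant's shortfall against the wild type's.

For peroxide survival in tps1Δ, a workable assay combines three things:

- Make the dilutions in 1 M sorbitol. Full recovery in sorbitol is not established, so include it in your diluent test.
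- Use matched prototrophic mutant and control strains. Uridine auxotrophy is a possible confounder because trehalose is made from UDP-glucose.
- Use lower peroxide doses for the mutant, which is more sensitive. Compare survival with and without pretreatment at the same dose within each strain.

Under these conditions, an hour in 1% glucose raises the wild type's peroxide survival but lowers the mutant's. With PBS and uridine auxotrophs, trehalose synthesis can instead appear unnecessary for this protection. Which difference between the assays accounts for that is unknown, so use all three measures together.

The PBS loss is known from a single mutant, with no general correction factor. Whether it extends to glucose-grown cells, other yeasts or other mutants is open, so run the diluent test whenever you compare mutant survival by colony counts.

If counts in your diluent stay close to those in medium, and the mutant fares no worse than the wild type in every treatment, keep it. Otherwise, try 1 M sorbitol first, and repeat the survival assay in a diluent that passes before concluding that a gene is not required.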